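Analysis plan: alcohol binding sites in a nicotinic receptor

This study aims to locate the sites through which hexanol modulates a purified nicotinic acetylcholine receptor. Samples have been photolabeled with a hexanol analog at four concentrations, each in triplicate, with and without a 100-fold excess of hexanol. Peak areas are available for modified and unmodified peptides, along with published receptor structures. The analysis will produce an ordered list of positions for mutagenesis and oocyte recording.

Protection will raise a site's rank. Unprotected sites will be reported as unresolved, because tighter probe binding or shared occupancy can preserve labeling in real pockets. We will plot each peptide's labeled fraction against probe concentration. Sites that plateau early will rank first if protected, and second if unprotected but reproducible, advancing with structural or functional support. Nonsaturating sites will rank last. Mutations will target docked pockets, allowing one or two helical turns from each adduct. Because evidence for missed sites is limited, we will verify that independently known sites survive this ranking.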